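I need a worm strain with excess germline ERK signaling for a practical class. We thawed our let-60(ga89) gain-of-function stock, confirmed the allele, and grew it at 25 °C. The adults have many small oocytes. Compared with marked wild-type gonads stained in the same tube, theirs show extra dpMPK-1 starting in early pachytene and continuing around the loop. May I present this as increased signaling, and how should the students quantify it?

Most people would compare staining and oocyte size with wild type and call this increased signaling. That is the right approach for your strain.

The reading becomes unsafe when extra dpMPK-1 is confined to the loop and the oocytes are normal, particularly if the missing protein is an ERK substrate. Loss of rskn-1 looks like that, yet it suppresses activated Ras and enhances weak mpk-1. Your signal begins in early pachytene, where precocious activation is linked to Ras-driven small oocytes, and it comes from a confirmed activating allele of Ras itself. You need no further crosses to establish the direction.

Have the class proceed as follows.

1. Pick mutant and wild-type L4 larvae together and grow them at 25 °C to the adult age you already examined. The allele is temperature sensitive, so keep the plates in one incubator.

2. Photograph live gonads. Count the oocytes in each arm and measure their areas at matching positions relative to the spermatheca.

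3. Dissect and fix their siblings. Prelabel each genotype with its own marker antibody and pool them for dpMPK-1 staining, so that both receive identical treatment.

4. Mount them on one slide, set the exposure on wild type, and leave it fixed. Check that the mutant signal does not saturate the camera.

5. Subtract background and record mean intensity in early pachytene, midpachytene, the loop and proximal oocytes.

6. Plot intensity and oocyte size by genotype, using one gonad arm per animal so that the points are independent.

The students can then report that activated Ras turns on MPK-1 prematurely and produces small oocytes. Keep this stock as your example instead of substituting lip-1, whose effect on germline signaling is disputed among labs.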